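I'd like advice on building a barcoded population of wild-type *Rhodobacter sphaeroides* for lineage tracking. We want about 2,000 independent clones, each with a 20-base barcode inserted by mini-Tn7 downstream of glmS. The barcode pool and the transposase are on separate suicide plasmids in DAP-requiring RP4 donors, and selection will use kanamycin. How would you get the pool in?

People often fear that insertions will knock out different genes in different lineages, but yours all go to one intergenic site. I would concentrate on your need for many independent events from a process whose ingredients are only briefly present. Having all the ingredients says little about how often such a process succeeds in a given host. Here each barcode needs its own transposition, and mixing just the two donors with this recipient can give no colonies. Even a modest yield would lose most of your diversity.

Make two changes. First, introduce a pBBR1 plasmid constitutively expressing tnsABCD, and grow the recipient under selection for it, for example with 25 µg/mL spectinomycin. This raises recovery substantially, probably because transient expression is limiting. Second, include a DAP-requiring pEVS104 helper when mating in the pool. It improves recovery in wild-type recipients, for unknown reasons, although the donors already carry RP4; whether it adds to pre-expression needs testing.

Run a pilot, divide resistant CFU by total recipient CFU, and use that frequency to decide how many matings 2,000 clones require. Finally, cure the transposase plasmid without selection. Only about a third of cells lose it in a day, so patch for marker loss and pool cured clones.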